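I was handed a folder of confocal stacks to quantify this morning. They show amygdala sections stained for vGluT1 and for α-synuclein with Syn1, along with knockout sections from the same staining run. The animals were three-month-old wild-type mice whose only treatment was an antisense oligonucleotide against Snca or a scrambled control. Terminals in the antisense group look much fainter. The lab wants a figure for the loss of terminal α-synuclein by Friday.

Can I take faint Syn1 staining at face value? It becomes doubtful when α-synuclein is aggregating, because residues 91–99 may be hidden, and then I would want a C-terminal antibody for confirmation. These are young, unseeded wild-type mice that are simply making less protein, so I have no aggregation to worry about. Syn1 will do. I will segment on vGluT1, subtract background, average per mouse, and report 100 × (1 − antisense mean / scrambled mean) as the knockdown at terminals.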